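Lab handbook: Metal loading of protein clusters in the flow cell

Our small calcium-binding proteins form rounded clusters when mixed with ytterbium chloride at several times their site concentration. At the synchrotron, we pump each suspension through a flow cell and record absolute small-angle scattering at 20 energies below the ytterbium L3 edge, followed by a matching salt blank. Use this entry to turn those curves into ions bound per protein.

1. Subtract the blank and solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q. Confirm I_R ≥ I_C²/I_S, because violations signal a faulty separation.

2. Model lognormal spheres containing protein·Ybₓ (1), free YbCl₃ (2) and water. This step matters most. Salt accumulated inside clusters survives subtraction, so a uniform protein–metal sphere can overstate binding roughly tenfold.

3. Convert each solute's volume fraction, mass density and formula mass to nᵢ = φᵢdᵢN_A/Mᵢ. Both solutes scatter, so Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w and n_Yb = xn₁ + n₂. Here Z counts electrons per formula and ρ_w = 0.334 e/Å³.

4. Fit I_S = Δρ²P, I_C = Δρ·n_Yb·P and I_R = n_Yb²P together, since they share the sphere term P = rₑ²N⟨V²F²⟩.

5. Record x, because n_Yb/n₁ includes salt.

6. Scan chi-squared against x, refitting under several plausible density and fraction bounds, because scattering cannot uniquely apportion the metal.

7. Confirm that the implied bound metal does not exceed that added. The model has had little testing, so assay washed pellets by ICP-OES and ultraviolet absorbance, preferring that ratio when x is loosely constrained.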